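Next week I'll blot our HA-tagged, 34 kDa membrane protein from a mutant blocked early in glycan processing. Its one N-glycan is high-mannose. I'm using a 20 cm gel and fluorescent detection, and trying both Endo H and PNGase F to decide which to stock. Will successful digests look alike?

Your two reactions end in products that are close in weight but chemically distinct. Such closeness doesn't guarantee equal mobility, probably because a small group can also change a molecule's shape or its coating of detergent.

Endo H leaves a GlcNAc where PNGase F leaves no sugar. If you judge by which band falls furthest, you could blame Endo H for a job that it has finished.

That residue adds only 0.2 kDa, yet can leave a protein like yours visibly higher. Expect a clear drop with Endo H and possibly a slight further drop with PNGase F, though the evidence is too limited to promise it. Add nonionic detergent before PNGase F, let both reactions finish, and compare thin, equally bright bands in adjoining lanes. A gap that repeats means that your gel can tell one sugar from none, while level bands mean that it can't.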